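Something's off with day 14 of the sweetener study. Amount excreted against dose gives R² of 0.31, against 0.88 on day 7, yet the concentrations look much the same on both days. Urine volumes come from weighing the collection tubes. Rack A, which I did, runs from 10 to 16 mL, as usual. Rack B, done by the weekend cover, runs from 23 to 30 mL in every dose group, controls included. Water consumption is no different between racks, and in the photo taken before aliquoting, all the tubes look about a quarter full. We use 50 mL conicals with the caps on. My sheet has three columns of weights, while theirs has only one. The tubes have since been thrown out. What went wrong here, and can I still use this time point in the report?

Almost certainly, the weekend cover recorded the gross weight and never subtracted the empty tube. A capped 50 mL conical weighs roughly 13 to 14 g, which matches the gap between racks. Their single column fits that, as do the quarter-full tubes and similar water consumption. The extra apparent volume roughly doubles the amounts excreted in rack B while leaving concentrations untouched.

You can very likely keep the time point. Ask the cover whether they tared the balance and whether the caps were on. Then weigh ten to twenty empty tubes of the same type, ideally from the same lot, capped and labeled as theirs were. Subtract the mean from each rack B weight, convert to volume with your usual density, and recalculate. If both racks came from the same pack, the empty weights on your own sheet will serve.

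Tubes of one type usually agree within a few tenths of a gram, adding only a few percent uncertainty. You can check this by applying the mean tare to rack A and comparing the results with your true volumes.

Corrected rack B volumes should land around 10 to 16 mL, and the two racks should overlap on the dose plot. If they don't, measure creatinine in the retained aliquots and report the ratio of sweetener to creatinine, which needs no volume. Do the same for day 7 so that they are comparable.

Leave the original entries intact, add the correction as a dated calculation, and record a deviation. In the report, state that rack B volumes used an estimated tare, give its mean and SD, and show the result with and without that rack. The weighing evidence justifies the correction, whatever R² turns out to be. For next time, write the empty weight on each tube and give the cover your three-column sheet.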